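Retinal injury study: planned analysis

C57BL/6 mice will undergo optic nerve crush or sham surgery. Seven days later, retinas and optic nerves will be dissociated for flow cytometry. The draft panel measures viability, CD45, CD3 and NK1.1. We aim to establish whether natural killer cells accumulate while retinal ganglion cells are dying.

Exclude myeloid cells before counting NK cells. We will extend the panel, remove CX3CR1+ microglia and macrophages and any remaining F4/80+ cells, then count CD45-high CD3−NK1.1+NKp46+CD49b+ events. In symptomatic SOD1-G93A cord, myeloid cells can display NK1.1, and increased microglial Klrb1c suggests real expression that blocking cannot remove. The draft gate could therefore grow without any additional innate lymphoid cells. Evidence is mixed and may not extend to this injury, so we will backgate NK1.1+ events onto CD45 versus CX3CR1 and measure Klrb1c in sorted microglia.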